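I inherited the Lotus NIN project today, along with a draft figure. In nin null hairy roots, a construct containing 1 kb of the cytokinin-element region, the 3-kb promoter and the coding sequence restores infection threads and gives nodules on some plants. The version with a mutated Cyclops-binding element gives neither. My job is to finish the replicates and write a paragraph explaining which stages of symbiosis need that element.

Writing "required for infection and organogenesis" would mistake a weak construct's dependence for the gene's. With only 1 kb of enhancer, I should expect nodule rescue roughly half as often as with 5 kb, and more replicates cannot fix that. I will rebuild both versions with the 472-bp core plus about 2.4 kb upstream and 2.2 kb downstream, then score threads, total nodules and infected nodules separately. The longer fragment should preserve nodule formation despite the mutation, while root hair threads stay absent. Why the flanks help is unresolved, so I will claim no mechanism.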